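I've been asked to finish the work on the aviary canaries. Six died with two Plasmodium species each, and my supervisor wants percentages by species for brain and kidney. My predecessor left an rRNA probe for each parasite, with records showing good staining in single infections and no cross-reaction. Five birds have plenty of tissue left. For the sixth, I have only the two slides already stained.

What would I see if one probe overlooked meronts in these birds? I would just see a low count and mistake it for a rare species. Nothing in those control records rules that out, and dividing by the sum would bury it.

So I need a genus probe, and I need it on every block, because one canary may add up while another doesn't. I'll cut a fresh series with the genus section between the species sections, followed by one for haematoxylin and eosin. Counting the same regions and skipping blood stages gives species densities A and B and genus density G. Extra genus sections will show me the sampling noise.

If A + B matches G, ordinary percentages will do. If it overshoots clearly, I'll suspect cross-hybridization or weak genus staining. If it undershoots, 1 − (A + B)/G goes in a column headed "unassigned" and stays there. The first species then gets a range, A/G to 1 − B/G, assuming equal genus detection and no third species. I should check the PCR records for that last point.

The sixth bird can't have a genus section, so I'll report detection only.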